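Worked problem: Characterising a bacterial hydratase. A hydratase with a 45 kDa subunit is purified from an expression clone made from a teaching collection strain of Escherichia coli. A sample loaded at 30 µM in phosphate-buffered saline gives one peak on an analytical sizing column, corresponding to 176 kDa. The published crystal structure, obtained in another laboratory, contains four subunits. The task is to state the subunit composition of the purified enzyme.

A quick answer of "tetramer" could miscount the subunits and conceal a mixture. Retention depends on shape as well as mass, the enzyme is diluted in transit, and species in fast exchange travel together. A 270 kDa hexamer reading a third low would give this same peak. No fixed correction exists, because elongated proteins err in the opposite direction.

First establish that the two laboratories studied the same molecule. Compare the clone's sequence with that of the structure, giving particular attention to cysteines, since one strain-specific residue can favour a different assembly. How often this occurs is poorly known, so test it by reducing and non-reducing SDS-PAGE. A reducible 90 kDa band calls for native mass measurements with and without DTT, or on a mutant without that cysteine.

The deciding evidence is a shape-independent mass for each species, best obtained by two techniques. Mass photometry suits this enzyme because even the monomer exceeds its 30–40 kDa limit, and it operates near 100 nM in the existing buffer. Native mass spectrometry spans approximately 0.2–40 µM in volatile buffer, yielding relative abundances only. Multi-angle light scattering is an alternative, but returns a mean for unresolved material.

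Vary both the concentration and the delay after dilution. A changing distribution indicates reversible association, described for dimer formation by Kd = [monomer]²/[dimer]. An unchanging mixture suggests that species are covalently or kinetically trapped.

Two further tools are optional. Small-angle X-ray curves should be fitted whole, as mixtures that admit non-crystallographic assemblies, since zero-angle intensity gives an average sensitive to concentration error. AlphaFold Multimer, run with different subunit counts, offers only hypotheses, and even models exceeding ipTM 0.85 need inspection for clashes and incomplete symmetry.

A complete answer confirms agreement between techniques at matched concentrations and specifies variant, buffer, redox state and concentration for every species. The present data support only an apparent mass of 176 kDa and a tentative stoichiometry.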